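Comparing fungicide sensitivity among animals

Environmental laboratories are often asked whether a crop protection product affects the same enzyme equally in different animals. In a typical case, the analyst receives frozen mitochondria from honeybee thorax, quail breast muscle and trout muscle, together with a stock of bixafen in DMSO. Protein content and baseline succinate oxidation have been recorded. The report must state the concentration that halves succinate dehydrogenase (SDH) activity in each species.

Measure succinate:cytochrome c reductase, which runs on the quinone already in the membrane. Conventional dye assays supply extra quinone, which competes for bixafen's binding site and raises the IC50. The size of this bias is poorly established for SDH. To check it, add 80 µM decylubiquinone to partly inhibited and vehicle reactions, and look for a fall in percent inhibition.

1. Bring the preparations to comparable uninhibited SDH activity, since IC50 varies with the activity present.
2. Preincubate in 25 mM phosphate (pH 7.4) containing 10 mM succinate, 0.1 mM EDTA, 1 mM cyanide and 3 µM rotenone. Omit quinone and antimycin.
3. Incubate with bixafen from nanomolar levels upward, as solubility allows, keeping DMSO equal.
4. Add 40 µM oxidized cytochrome c and record at 550 nm. Subtract the rate resistant to 20 mM malonate, and fit the inhibition curve.
5. Repeat with 20 mM glycerol-3-phosphate, which reaches complex III through endogenous quinone without involving SDH.

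A control IC50 more than tenfold higher supports SDH as the target. With bixafen in bees, the values may lie close together, and both complexes may then contribute. These results describe the coupled pathway and are neither binding constants nor toxic doses.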